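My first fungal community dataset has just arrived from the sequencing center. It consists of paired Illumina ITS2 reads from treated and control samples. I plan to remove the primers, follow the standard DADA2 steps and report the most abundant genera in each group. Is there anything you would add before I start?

A quick default run could name the wrong dominant genus and omit the real one. Some fungi yield reads that turn poor halfway along, so filtering and merging selectively discard them. Once primers and read-through are gone, run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on all samples, and only then filter, keeping truncLen=0. This removes the bad ends and lets those pairs through. It is unclear how widespread the problem is, so compare genus counts and read retention with and without trimming. Ease the trimming if long amplicons stop merging.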